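A biochemist naturally assumes that if protein A pulls protein B out of a membrane extract, B will pull out A. Yet real partners often come down in only one direction, possibly because a tag is buried or the complex loosens. Requiring both directions rejects true subunits.

An immunologist likewise expects B cells with mutated antibody genes to display the marker GL7. One mutated population has little or none, probably because it is becoming plasma cells, and sorting on GL7 discards it. In both fields, a common trait has been mistaken for a compulsory one.

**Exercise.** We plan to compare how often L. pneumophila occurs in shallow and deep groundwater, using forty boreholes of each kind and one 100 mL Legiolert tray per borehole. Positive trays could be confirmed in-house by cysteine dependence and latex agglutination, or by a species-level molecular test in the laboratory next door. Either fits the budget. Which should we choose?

**Solution.** The first route makes usual traits obligatory, so its mistakes fall on unusual members of the species. Cysteine dependence and latex correspond to the reverse pull-down and GL7, and atypical isolates to the lost subunits and cells. Occurrence would read low wherever those isolates live. If they favour one depth, we could report a difference that doesn't exist.

The biochemist can accept success in either direction, but accepting either conventional test won't work here. Some L. pneumophila both grow sparsely without cysteine, even on subculture, and fail serogroup 1 and 2–14 latex. The reason is unknown.

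Choose the molecular route, using mip qPCR. Spin 1 mL of well fluid at 13,000 × g for two minutes, resuspend in 200 µL of water, heat at 95°C for ten minutes, and use 1 µL per 10 µL reaction. If plates are also run, record typical colonies that fail both tests as presumptive L. pneumophila until identified.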